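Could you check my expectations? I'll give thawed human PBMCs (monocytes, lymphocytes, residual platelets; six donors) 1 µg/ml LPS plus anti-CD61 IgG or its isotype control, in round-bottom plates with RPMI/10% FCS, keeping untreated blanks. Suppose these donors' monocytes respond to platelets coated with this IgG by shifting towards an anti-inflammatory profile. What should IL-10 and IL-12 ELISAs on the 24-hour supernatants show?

Let's imagine that our blanks and isotype wells behave, yet we reach the wrong conclusion. One thing the isotype cannot show is which cells the antibody coated. Could weak CD61 expression on lymphocytes be responsible? They would have to present enough clustered IgG to rival platelets, which carry tens of thousands of copies each and readily stick to monocytes. Sparse coating cross-links Fc receptors poorly, so we can expect a minor contribution that would not reverse the response you have supposed.

The other place we could go wrong is the IL-12 assay's floor. Without interferon-gamma priming, LPS induces little IL-12 p70, so a p70 kit could leave us little room to see a fall. The p40 subunit is normally easy to measure at 24 hours, although it is shared with IL-23. This affects our choice of kit, but the expected direction stays the same.

We should therefore see higher IL-10 and lower IL-12 with LPS plus anti-CD61 than with LPS plus isotype, comparing within each donor, while untreated blanks stay low for both. We should measure p40 for the clearest decrease, and treat p70 as uninformative if it is already near the detection limit in the isotype wells.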